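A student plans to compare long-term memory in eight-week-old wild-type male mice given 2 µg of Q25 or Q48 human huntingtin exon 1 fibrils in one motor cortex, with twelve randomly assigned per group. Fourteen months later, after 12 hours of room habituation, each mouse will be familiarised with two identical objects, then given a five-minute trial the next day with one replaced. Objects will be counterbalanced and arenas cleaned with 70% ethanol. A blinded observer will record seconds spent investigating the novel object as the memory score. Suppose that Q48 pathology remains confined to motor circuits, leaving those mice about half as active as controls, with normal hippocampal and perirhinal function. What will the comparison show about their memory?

I start with what the stopwatch responds to. Seconds at the novel object depend on how much a mouse explores objects at all, and on what share of that exploration it gives to the new one. Only the share reflects recognition, and the plan records only the product of the two.

What would I see with no memory deficit whatsoever? As a rough illustration, a control might explore for 30 seconds and give two thirds of that to the novel object, scoring 20 seconds. A Q48 mouse exploring half as much, with exactly the same preference, scores 10. That is even lower than the 15 seconds of a fully active mouse that remembers nothing. Investigation needn't fall exactly in step with locomotion, since a slow mouse may linger, but halved activity in a five-minute trial should cut approaches substantially. The effect is therefore likely to be as large as a real memory deficit, and blinding and counterbalancing cannot remove it.

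I also wonder about familiarisation. If that session has a fixed length, the Q48 mice will sample the objects less, and may remember them less well the next day despite healthy memory circuits. This is probably the smaller effect, but it could persist after correcting the test score.

I therefore expect the Q48 group to score lower and appear memory-impaired, although their memory is intact, so the comparison as planned cannot tell the student about memory. I would time both objects and calculate novel minus familiar time, divided by their sum, testing each group against zero and against the other. I would also familiarise each mouse to a fixed amount of exploration, such as 20 seconds, set a minimum for test exploration, and report distance travelled. With those changes, both groups should show a similar preference for novelty.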